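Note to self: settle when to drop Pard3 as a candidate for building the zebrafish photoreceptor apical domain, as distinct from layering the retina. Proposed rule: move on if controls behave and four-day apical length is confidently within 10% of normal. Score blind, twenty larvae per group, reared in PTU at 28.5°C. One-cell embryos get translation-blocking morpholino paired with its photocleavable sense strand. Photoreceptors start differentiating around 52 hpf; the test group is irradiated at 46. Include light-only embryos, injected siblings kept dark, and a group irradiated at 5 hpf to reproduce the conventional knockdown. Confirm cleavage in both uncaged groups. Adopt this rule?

A clearly shortened apical domain after irradiation at 46 hpf would be reasonably interpretable. Light damage would appear in the light-only embryos, and leakage or injection toxicity in the dark siblings. PTU is shared across groups, and blind scoring limits bias. The rule, though, acts on a normal length, so what matters is whether that could occur even if photoreceptors need Pard3.

Noisy measurement is handled by requiring confidence within 10%, and failed uncaging by confirming cleavage. But cleavage only releases a morpholino that stops new translation. It removes none of the Pard3 made during the preceding 46 hours, and retinal progenitors already carry that protein at their apical junctions. Differentiation begins just six hours later. Unless this pool turns over quickly, photoreceptors could establish their apical domains with inherited protein and measure normal at four days. Nothing stated establishes such rapid turnover.

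The group irradiated at 5 hpf does not close the gap. There, synthesis is blocked before the retinal pool accumulates, with nearly two days for decay and dilution through cell division. The late group starts with a full supply in cells that are finishing their last divisions, and relies on morpholino already diluted by growth. Every control could thus behave perfectly while the test photoreceptors retain enough Pard3 throughout the period that matters.

The rule should not be adopted as written. Add one requirement, that Pard3 protein is shown to be depleted where and when the domain is built. Immunostain late-irradiated embryos and dark siblings at about 52 and 72 hpf, quantifying signal at the apical surface of the photoreceptor layer, with the early knockdown as the reference for depletion. If Pard3 is largely gone by 52 hpf and stays low, a length confidently within 10% justifies moving on. If it persists, or cannot be measured, a normal length is uninformative, and Pard3 remains a candidate until tested by a method that removes existing protein, such as an inducible degron.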